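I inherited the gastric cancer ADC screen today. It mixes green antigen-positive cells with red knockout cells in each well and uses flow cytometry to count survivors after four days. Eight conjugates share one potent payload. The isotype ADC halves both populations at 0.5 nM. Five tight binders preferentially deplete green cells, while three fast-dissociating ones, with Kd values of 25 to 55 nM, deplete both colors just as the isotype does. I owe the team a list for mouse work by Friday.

My first thought is to send the five, but could the other three have shown selectivity? Putting the isotype IC50 into C/(C + Kd) gives about 1–2% occupancy, ignoring avidity. Both colors die from nonspecific exposure before those antibodies engage much antigen. Having the control in the same well doesn't fix that. And letting go quickly could help in a tumor, by reducing trapping near vessels and clearance through the target.

So I'll base the list on internalization, conjugate quality and specific binding, titrating the conjugates to 1 µM in a short, cold stain. If cages are scarce, I'll preserve a range of affinities and epitopes.

I need equimolar arms with matched loading, an isotype arm, and threefold dose reductions until differences appear. I'll book seven weeks to catch regrowth, bleeds through at least day 21 to catch late clearance, and human IgG tumor staining at 48 hours.

The evidence for weaker binders is too thin to presume they'll win. Sustained low-dose control and tolerability will decide.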